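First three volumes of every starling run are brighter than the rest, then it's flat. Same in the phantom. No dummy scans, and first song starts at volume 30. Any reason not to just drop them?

No, go ahead and drop them. The magnetization starts fully relaxed and takes a few repetitions to reach its steady state, so the first images are brighter. That's what dummy scans normally hide, and seeing it in the phantom confirms that it has nothing to do with the birds.

Remove the same number from every run before motion correction, filtering or intensity normalization. Three is enough if the trace is flat from the fourth, and you'll still have 26 baseline volumes before the song, counting from one.

The one thing to watch is timing. Subtract three TRs from every stimulus onset, so that the old volume 30 becomes volume 27, and trim any existing motion or physiological regressors to match. Keep the raw files, and make sure your pipeline isn't also set to discard initial volumes, or you'll trim twice.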